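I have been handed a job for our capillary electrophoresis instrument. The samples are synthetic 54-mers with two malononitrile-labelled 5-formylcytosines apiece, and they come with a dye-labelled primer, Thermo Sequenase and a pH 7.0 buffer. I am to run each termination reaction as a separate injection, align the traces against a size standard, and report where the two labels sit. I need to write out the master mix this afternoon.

My first thought is extra dATP, since this adduct reads as T. But at this pH the enzyme also inserts G, and it is A insertion that makes it pause. With the dye on the primer, every stalled strand will give a peak in every trace. Stalling at the first adduct also costs me signal at the second.

So I want G to win. I will use 150 µM dGTP against 37.5 µM dATP, with dCTP and dTTP at 75 µM each, and allow two hours at 60 °C.

My four tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. Since ddGTP termination could make the adduct resemble C, I need a fifth with 112.5 µM 3,7-dideaza-ddATP, which may mean custom synthesis. I will call only strong fifth-trace peaks that exceed a terminator-free control.

The recipe has little validation, so I will inspect that control first. If stall peaks dominate, I will lower dATP and ddATP together, checking that dATP shortage introduces no fresh peaks.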